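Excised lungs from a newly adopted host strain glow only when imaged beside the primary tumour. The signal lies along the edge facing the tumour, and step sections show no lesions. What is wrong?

You are almost certainly seeing light from the primary scattering off the lung. A glow confined to the facing edge, which disappears without the tumour and has no matching lesions, is optical spillover.

Image the lungs alone in a clean black dish, at a consistent time after luciferin, using an open filter and exposures of one to five minutes. Bathing them in 150 to 300 µg/ml luciferin helps sustain weak signals. Remove them before handling the primary, with clean instruments, and include a tumour-free lung for background.

Exclude the earlier side-by-side readings. If you expected metastases and the isolated lungs stay dark, check further levels with a tumour marker, since in some models, though not all, a new host leaves deposits too small to glow. If foci appear, score on histology. If not, the host may be less permissive, so compare it with your previous strain or NSGs, or test a longer interval after resection.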